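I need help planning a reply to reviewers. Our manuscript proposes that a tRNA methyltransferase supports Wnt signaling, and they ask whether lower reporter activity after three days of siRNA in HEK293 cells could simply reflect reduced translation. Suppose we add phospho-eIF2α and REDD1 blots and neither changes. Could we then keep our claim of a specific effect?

You would need more. Glutaminyl-tRNA synthetase knockdown cuts synthesis by around 70% in U2OS cells without disturbing either marker. My own guess is that GCN2 goes untriggered while REDD1 degradation slows, and your knockdown might escape notice too. Measure two-hour [³⁵S]methionine/cysteine incorporation into acid-precipitable material on day three in replete medium. Normalize per cell, subtract a cycloheximide blank, and compare with non-targeting siRNA. If it is lower, try equally deep, three-day inhibition with cycloheximide, then lactimidomycin, and see whether Wnt activity falls too. Hold the reply until you have those results.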